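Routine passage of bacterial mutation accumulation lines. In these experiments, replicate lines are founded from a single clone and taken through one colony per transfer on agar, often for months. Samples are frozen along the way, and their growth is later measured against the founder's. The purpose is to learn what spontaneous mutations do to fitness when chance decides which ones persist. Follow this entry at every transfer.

1. Draw a dot on each plate before inoculating, and use the isolated colony closest to it. This keeps appearance out of the choice.
2. **Harvest the whole colony at a set age, avoiding its neighbors.** A toothpick touch samples one region, and returning to that region selects again at each passage. Center picking tends to yield slower, more stress-tolerant lines and inflates the fitness loss, whereas edge picking conceals some of it.
3. **Vortex in 1 mL of sterile PBS until smooth.** Only after mixing are all viable cells equally likely to become the next founder.
4. Spread a previously tested dilution right away, so that colonies arise apart and cells do not sit starving.
5. Periodically titer the suspension for viable cells per colony, N. Report results per generation, at about log₂N per transfer, because larger colonies represent more doublings.
6. Record how cells were collected. The regional effect is poorly characterized beyond E. coli on LB, so compare any spot-picked lines with the founder for stress survival. Even mixed lines retain some selection from colony growth.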